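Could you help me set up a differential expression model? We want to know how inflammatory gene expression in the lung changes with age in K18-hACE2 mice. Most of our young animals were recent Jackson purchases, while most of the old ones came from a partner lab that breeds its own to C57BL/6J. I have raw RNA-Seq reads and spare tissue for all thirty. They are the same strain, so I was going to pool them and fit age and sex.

Establish every mouse's Nnt genotype before fitting anything. C57BL/6J has a deletion in this redox gene, but K18-hACE2 had mixed founders. Your purchases could all carry an intact copy, and your partner's colony need not be uniform.

1. From a full-length Nnt transcript, extract retained exon 2 and deleted exon 9, verifying the numbering against the deletion.
2. Count raw read pairs with an exact 31-base match to each, once per pair. Gene totals hide the difference.
3. Score solid support for both as a carrier, and abundant exon 2 alone as homozygous deletion. Accept a zero only when half the exon 2 count, multiplied by the exon 9 to exon 2 ratio of comparable carriers, is well above five.
4. Use PCR on the spare tissue for doubtful animals and zygosity.
5. Tabulate genotype against age and lab. Add it as a covariate if it varies independently. Otherwise, report the confounding.

Background can influence inflammatory responses, but Nnt itself has not been isolated as the cause, and an effect in healthy lungs like yours is uncertain.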